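At first glance, I'd have said that trypanosomes make no fatty acids from acetate, since feeding them a heavy-carbon version leaves that pool looking unlabelled. My reading says they do make them. The fresh product probably disappears among abundant fatty acids, some scavenged from serum. What I take from this is that a pool's average says little about its active portion.

Now for my own job.

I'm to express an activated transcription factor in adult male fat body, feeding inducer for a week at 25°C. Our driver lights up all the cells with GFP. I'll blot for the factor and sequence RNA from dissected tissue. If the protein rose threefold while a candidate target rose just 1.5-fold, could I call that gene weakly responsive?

Both figures would be pool averages. Cells that accumulate the factor would be my fresh product, and any others my scavenged fat. With one cell in four responding, those cells would have nine times the factor and three times the target RNA. I'd be dismissing a respectable response. A more sensitive tracer helps the lipid work, but a more sensitive blot would still mix my cells.

Nor can I lean on GFP. A driver active everywhere can produce detectable factor in only a minority, for unknown reasons, and I need to find out whether mine does. I'll stain the protein in matched induced and uninduced males, count all nuclei with DAPI, and set the cutoff from the uninduced tissue. If only a fraction f responds and the rest stay at baseline, I'll convert the bulk ratio B to 1 + (B − 1)/f before judging the gene.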